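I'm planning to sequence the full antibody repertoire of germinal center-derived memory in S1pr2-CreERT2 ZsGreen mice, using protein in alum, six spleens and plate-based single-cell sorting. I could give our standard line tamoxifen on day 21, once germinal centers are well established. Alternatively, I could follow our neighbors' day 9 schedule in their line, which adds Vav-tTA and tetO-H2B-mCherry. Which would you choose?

Your first option treats expression of one gene as proof of where a cell has been. Genes get reused across cell types and stages, so such labels tend to collect strangers. The Atoh1 driver used for Merkel touch cells in skin can mark mainly other cells in the mouth.

For you, the strangers are activated B cells that turn straight into memory. Their sequences would make germinal center output look less mutated and less switched than it is.

S1pr2-CreERT2 can label them throughout the response, so even on day 21 they may be about half your sort. Other groups' findings are inconsistent, which is a reason to measure it. Nor can extra gates rescue a repertoire: excluding IgM and IgD loses over half the real cells, and antigen bait can favor the others.

Take your neighbors' line, which records division. Inject 2 mg doxycycline intraperitoneally on day 6, follow with six days of 1 g/L in 5% sucrose water, and harvest on days 12–19. Index-sort green CD38⁺ GL7⁻ B cells, check that the mCherry-high ones are almost entirely unswitched and less mutated, and build your repertoire from the mCherry-low ones.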